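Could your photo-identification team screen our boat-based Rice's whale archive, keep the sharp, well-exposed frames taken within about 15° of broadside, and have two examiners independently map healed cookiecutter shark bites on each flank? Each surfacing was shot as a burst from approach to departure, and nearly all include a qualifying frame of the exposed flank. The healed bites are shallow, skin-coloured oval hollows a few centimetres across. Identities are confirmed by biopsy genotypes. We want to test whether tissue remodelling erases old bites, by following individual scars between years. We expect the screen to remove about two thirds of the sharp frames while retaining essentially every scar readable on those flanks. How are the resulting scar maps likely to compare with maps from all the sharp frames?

The screen would preserve the scar maps if any bite readable in a burst were also readable near broadside. That is plausible for pigmented marks, since a square view minimises foreshortening. Coverage is also adequate, because nearly every surfacing supplies a qualifying frame, and genotypes remove the risk of mismatched whales.

These bites, however, are skin-coloured hollows. They are visible mainly through shading and distorted reflections on wet skin, which depend on the angles between the light, the flank and the camera. A shallow pit can vanish in a sharp, well-exposed broadside frame and stand out moments later as the view changes or the body rolls. Foreshortening need not cancel that advantage, since a scar seen 45° from broadside retains about 70% of its width. The discarded approach and departure frames hold much of this variety in viewing conditions.

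That matters for the biological test. If remodelling erases a bite, it will be mapped in one year and absent later. A persistent bite photographed in less revealing conditions gives the same record. Two examiners cannot distinguish these cases, because both can agree on a frame in which the hollow is invisible. Nothing in the proposed screen establishes that surface relief would have shown.

I therefore expect the screened maps to contain fewer scars than maps from all sharp frames, with more false disappearances and reappearances between years. The size of the shortfall is unmeasured, but it would mimic the very effect being sought.

I recommend mapping from all sharp frames, using the broadside views to fix scar positions. A bite should be scored as erased only when later frames show that patch in conditions that reveal comparable shallow relief, and otherwise as unassessable.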